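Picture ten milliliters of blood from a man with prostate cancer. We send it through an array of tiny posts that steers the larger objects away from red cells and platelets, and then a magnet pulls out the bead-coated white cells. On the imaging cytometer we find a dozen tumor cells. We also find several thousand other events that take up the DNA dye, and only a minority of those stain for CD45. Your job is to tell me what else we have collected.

Before you name another antibody, ask what a DNA dye proves. It shows you DNA, with no promise of a cell around it. A bare nucleus can be large enough for the posts to steer, and it gives the beads nothing to grab. Surface antibodies miss it for the same reason. Be prepared for such nuclei to form about half the background, with erythroblasts a long way behind.

So give them their own color. Concanavalin A binds sugars of the nuclear envelope. Whole cells can bind some too, so titrate it against isolated nuclei and unpermeabilized cells. Now set the tumor cells aside. If an event is lectin-positive but negative for CD45/CD16, glycophorin A and CD41, score a bare nucleus, and look in brightfield to confirm that cytoplasm is missing. Those other stains, each appearing alone, give you leukocytes, erythroblasts and megakaryocytes, although megakaryocytes need an unbroken CD41 outline and the right shape.

You can then name upward of ninety percent of the background. That expectation has a narrow evidence base, so count for yourselves, including in healthy blood.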